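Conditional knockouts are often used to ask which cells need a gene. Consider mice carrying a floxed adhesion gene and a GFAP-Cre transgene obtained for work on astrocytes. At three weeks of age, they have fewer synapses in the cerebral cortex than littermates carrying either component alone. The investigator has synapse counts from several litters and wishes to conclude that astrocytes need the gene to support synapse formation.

That conclusion depends on which cells underwent recombination. Some GFAP-Cre lines act in embryonic radial glia, whose descendants include neurons and oligodendrocytes. These descendants inherit the deletion. Littermate controls cannot expose this, because they test the genotype without locating its effect.

Cross the line to a Cre-dependent nuclear reporter and collect the same cortical area at three weeks. Identify cell types with independent markers, such as Sox9 for astrocytes and NeuN for neurons, before viewing the reporter. For each type, divide its labeled nuclei by all its nuclei to obtain coverage. Then divide labeled astrocytes by all labeled nuclei to obtain specificity. A line can cover nearly every astrocyte while most of the cells it labels are neurons.

The conclusion should name every substantially labeled population. Labeled neurons are candidates for the effect, although labeling alone does not show that they cause it. To support an astrocyte requirement, repeat the deletion with a line that spares neurons, verified by the same counts at the same age and site.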